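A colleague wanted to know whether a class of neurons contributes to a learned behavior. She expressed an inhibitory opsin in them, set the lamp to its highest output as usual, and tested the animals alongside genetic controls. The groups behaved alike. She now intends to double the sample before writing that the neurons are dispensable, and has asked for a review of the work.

Her next animals would be better spent on dimmer light. She has assumed that the brightest setting is the most demanding test, yet silencing can alter behavior at a low dose and leave no detectable trace at the highest. Doubling the sample would give her a more precise null that was still inconclusive. Opsin biophysics, circuit feedback and reactions to the light itself are all possible causes, although neither the mechanism nor the frequency of such losses is established.

I recommend running 1, 5, 20 and 100 percent output, changing only intensity and lighting only the event of interest. Every setting needs its own genetic controls, because their behavior may shift too. She should log irradiance at the animal and look for impaired movement.

She should then plot experimental minus control means against dose, with confidence intervals adjusted for multiple comparisons, and test whether genotype and dose interact. Any effective setting should be repeated in a new cohort. "Dispensable" would need both confirmed inhibition and negligible differences across the range. For now, her draft should say that a contribution remains possible.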